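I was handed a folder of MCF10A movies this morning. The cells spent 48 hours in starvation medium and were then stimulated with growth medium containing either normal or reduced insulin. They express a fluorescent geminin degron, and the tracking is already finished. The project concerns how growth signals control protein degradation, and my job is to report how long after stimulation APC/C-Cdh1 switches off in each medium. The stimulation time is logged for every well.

I should first be clear about which event I am timing. The degron accumulates once APC/C-Cdh1 stops marking it for destruction, so its onset is the usual readout of that switch. I would have more to do if I were using it to date replication, because in freshly released MCF10A cells EdU only becomes detectable around an hour later. But the request is for APC/C-Cdh1 inactivation itself. I need no EdU calibration, and an added hour would move me away from the event I want.

I will fit F(t) = a + b·t + c·max(0, t − t0) around the first sustained upturn of each trace, which gives me a drifting baseline with a bend at t0. Both media get the same fitting rules, and I will look over a selection of fits for tracking mistakes. Each cell's result is then t0 minus its well's stimulation time.

I will show the distributions by replicate, together with the fraction of cells that never switch during the movie. The axis will read "Time from stimulation to APC/C-Cdh1 inactivation."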